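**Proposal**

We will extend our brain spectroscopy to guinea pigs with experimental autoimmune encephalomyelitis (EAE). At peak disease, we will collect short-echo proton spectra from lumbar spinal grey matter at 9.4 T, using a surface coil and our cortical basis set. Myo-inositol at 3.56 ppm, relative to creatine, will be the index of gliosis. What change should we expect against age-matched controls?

**Review**

Your index rests on one position in a complex mixture. When two species occupy a position, their sum is usually reported under the more familiar name. Biochemists meet this with the protein LC3B: a soluble intermediate can run with the lipid-attached product on a gel, making even an inactive reaction look productive.

Your equivalent of that intermediate is glycine, whose singlet overlaps myo-inositol. If the cortical basis omits it, you may see an apparent myo-inositol increase even when myo-inositol has not changed.

I would expect a larger peak, tentatively, and would suspect glycine. It appears to dominate this signal in mouse lumbar cord and is the more plausible source of the rise in EAE, although guinea pigs may differ. Please include glycine from the first fit. Add a few scans near 30 ms echo time, checked against phantoms, where myo-inositol should be suppressed and glycine should remain detectable. Allow for myo-inositol being undetermined, and make astrocyte and microglial staining your evidence for gliosis.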